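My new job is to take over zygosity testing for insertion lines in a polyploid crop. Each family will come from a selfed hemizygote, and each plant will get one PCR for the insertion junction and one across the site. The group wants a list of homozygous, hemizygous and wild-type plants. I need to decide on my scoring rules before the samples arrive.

The call I have to justify is "two bands, so hemizygous." Without an intact target, flanking primers can pick up a related locus and give a band of the expected size. It's documented at a single T-DNA site in hexaploid camelina, and I have no grounds to consider our crop exempt.

I'll type at least a dozen carriers per family. If around a third have no flanking band, I can trust the gel. If hardly any lack it, more counting won't explain why.

Then I need both products sequenced from each two-band plant, with a wild-type flanking product for comparison. One representative won't do, because true hemizygotes give the right sequence with those same primers. At copy-specific bases, a flanking read matching the junction's genomic sequence supports hemizygosity. Consistent differences, with wild type matching, mean a probable homozygote.

If everything is on target, I'll suspect the insertion and request another. For off-target bands, I'll widen the interval, add 3' mismatches against the homeologs, and list as homozygous the carriers whose band disappears while wild type and on-target siblings still amplify.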